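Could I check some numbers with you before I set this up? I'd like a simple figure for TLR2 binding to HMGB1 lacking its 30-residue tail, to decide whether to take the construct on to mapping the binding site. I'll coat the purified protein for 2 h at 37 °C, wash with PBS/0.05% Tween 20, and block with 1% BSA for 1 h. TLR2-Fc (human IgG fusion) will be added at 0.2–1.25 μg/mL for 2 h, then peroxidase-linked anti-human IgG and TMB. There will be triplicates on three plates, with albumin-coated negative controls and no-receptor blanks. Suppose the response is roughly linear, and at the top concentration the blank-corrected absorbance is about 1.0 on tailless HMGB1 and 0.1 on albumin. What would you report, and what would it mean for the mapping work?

If mapping later failed despite clean controls, the unseen step could be that HMGB1 had captured the Fc portion of the fusion. Tailless HMGB1 is basic and albumin is acidic, so albumin is an imperfect control for stickiness.

To explain the result, however, Fc would have to supply most of a tenfold signal at only about 6 nM fusion protein, remaining bound through detergent washes after BSA blocking. Weak, nonspecific attraction is unlikely to do that. The peroxidase conjugate is itself an antibody, so low no-receptor blanks on HMGB1 would also argue against general IgG sticking, although they do not test human Fc specifically. TLR2 is an established HMGB1 receptor, and binding through that portion is the likelier reading.

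The other risk is overinterpreting the number. A roughly linear response across approximately 1–6 nM shows no plateau, so it cannot supply a dissociation constant.

The report should state concentration-dependent TLR2-Fc binding to immobilised tailless HMGB1, with a net absorbance of about 0.9 at 1.25 μg/mL, roughly ten times the albumin signal overall. That justifies taking the construct into mapping, with an equimolar Fc-only control on the first plate as inexpensive confirmation.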